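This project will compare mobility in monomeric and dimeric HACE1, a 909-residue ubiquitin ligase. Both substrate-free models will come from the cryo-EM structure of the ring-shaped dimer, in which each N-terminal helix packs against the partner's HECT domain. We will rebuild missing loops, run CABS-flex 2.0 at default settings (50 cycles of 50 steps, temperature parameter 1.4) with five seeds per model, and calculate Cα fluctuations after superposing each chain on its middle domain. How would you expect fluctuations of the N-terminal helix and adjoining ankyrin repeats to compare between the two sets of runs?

CABS-flex uses simplified residues, implicit solvent and, by default, distance restraints drawn from the starting structure. Could that hide or invent the difference being sought? It would matter if the aim were absolute amplitudes, timescales or a large rearrangement. Here the comparison turns on whether the end of an elongated chain is held against a partner, which a coarse-grained model represents well. Both sets share the same coordinates, force field and settings, so the approximations are unlikely to reverse the ordering.

The N-terminal helix and adjoining ankyrin repeats should fluctuate more in the monomer. In the dimer, packing against the partner's HECT domain anchors the helix and limits the swing of the repeats. Removing that contact frees the end, and superposition on the middle domain will show the increase as greatest at the helix and first repeats, tapering towards the core. The repeats should remain folded and move largely together. Five seeds will show how the difference compares with run-to-run scatter. The design suits a qualitative comparison of mobility.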